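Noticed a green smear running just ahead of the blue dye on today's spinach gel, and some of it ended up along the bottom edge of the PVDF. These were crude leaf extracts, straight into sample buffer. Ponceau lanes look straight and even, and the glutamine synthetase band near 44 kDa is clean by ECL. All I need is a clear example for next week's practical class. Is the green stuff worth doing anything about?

No, it's harmless. The green is chlorophyll, which SDS strips from the photosynthetic proteins and carries along with lipids at around the dye front. Some then sticks to the PVDF. It's normal for crude leaf extracts and well clear of 44 kDa, so with even Ponceau lanes and a clean band, you already have your class example.

Keep the preparation as it is. For a tidier membrane, run the green just off the gel or trim that edge before transfer. Chlorophyll does fluoresce, but that won't trouble ECL.

Save today's Ponceau and ECL images as a backup, and freeze the remaining extract in single-use aliquots for next week. It's also worth pointing out the heavy Rubisco band near 55 kDa on the Ponceau, since students can mistake it for their target.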